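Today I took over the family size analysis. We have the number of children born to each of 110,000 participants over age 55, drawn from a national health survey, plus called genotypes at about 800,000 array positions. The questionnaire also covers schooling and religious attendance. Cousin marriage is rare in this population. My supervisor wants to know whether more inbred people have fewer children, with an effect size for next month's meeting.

The usual move is to regress on Fhat3 from `--ibc`, but that would probably flatten my estimate. Fhat3, or F_UNI, responds whenever common alleles happen to match, whereas the recessives that depress fitness seem mostly rare. With so little real inbreeding here, those matches make up much of its variance. I'd keep only around var(F_ROH)/var(F_UNI) of the slope, and 110,000 people would merely make the shrunken answer more precise.

I want F_ROH, because within a long run of homozygosity the unobserved rare alleles match too. Working within ancestry groups, I'll drop SNPs under 5% frequency and any SNP or person missing over 3%, leaving the calls unpruned. Then I'll have PLINK find autosomal runs of at least 1,500 kb and 50 SNPs, and divide individual totals by 3,000,000 kb. Number of children gets regressed on that, age, sex and ten principal components. Religion and schooling go into a sensitivity analysis.

Other groups have had conflicting results, so I'll bring a model containing both coefficients to the meeting. If my reasoning holds, Fhat3 should add little.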